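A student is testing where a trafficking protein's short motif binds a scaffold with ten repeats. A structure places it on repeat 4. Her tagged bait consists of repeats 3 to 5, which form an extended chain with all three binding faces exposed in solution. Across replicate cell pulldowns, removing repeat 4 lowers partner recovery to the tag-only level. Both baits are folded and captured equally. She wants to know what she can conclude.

Let site i be accessible for a fraction a(i) of the time and have dissociation constant K(i). At free partner concentration P, well below saturation, its occupancy is about P × a(i)/K(i). Adding the sites gives recovery per bait, roughly proportional to:

S = a(3)/K(3) + a(4)/K(4) + a(5)/K(5).

Deleting repeat 4, with the other affinities unchanged, gives:

ΔS = −a(4)/K(4) + Δa(3)/K(3) + Δa(5)/K(5).

In a protein that folds shut, the accessible fractions start small. A deletion that loosens the fold can then make the last two terms outweigh the first, so the mutant recovers more partner than wild-type despite losing a real site.

This bait, however, is extended with every face exposed. Each accessible fraction is already near one and has no room to rise. The change reduces to −1/K(4), and the ordinary reading applies.

She should subtract tag-only background, normalise to captured bait and compare the two constructs directly. The fall to background shows that repeat 4 is required for detectable binding to this fragment, in agreement with the structure.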